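Can a correct measurement mislead just by being early? Cells that tolerate DNA damage poorly copy their DNA almost normally straight after exposure to the drug illudin S. Their slowdown develops over hours, probably because the drug needs activating first. Tested at once, a sensitive mutant passes for nearly normal. In general, a response that is still coming looks like one that will never come.

**Exercise**

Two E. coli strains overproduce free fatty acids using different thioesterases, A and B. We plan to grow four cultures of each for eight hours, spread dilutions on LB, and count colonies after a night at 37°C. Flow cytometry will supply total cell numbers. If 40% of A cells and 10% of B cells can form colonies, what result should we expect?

**Solution**

The plan reads a developing response just once, so whatever develops later is missed. The morning count corresponds to the immediate DNA test, and unseen colonies to the slowdown yet to emerge. Expect at most about 40% and 10%, possibly far less. If only a fifth of A's colonies are visible, but all of B's, we would get 8% against 10% and choose wrongly.

Product-stressed cells can keep forming colonies for about five days, probably because injury delays regrowth. Similar strains differ in this delay, so a shared early endpoint mixes recovery speed with survival. Mark the overnight colonies, move the plates to room temperature, and prevent drying. Recount daily for at least five days, finishing when both strains have added nothing for two days running.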